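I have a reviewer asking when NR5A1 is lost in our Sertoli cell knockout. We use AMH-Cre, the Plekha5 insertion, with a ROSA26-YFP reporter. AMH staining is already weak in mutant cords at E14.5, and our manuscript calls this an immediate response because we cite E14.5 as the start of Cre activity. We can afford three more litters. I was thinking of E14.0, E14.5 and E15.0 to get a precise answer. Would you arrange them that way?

I would spend those litters earlier, because all three of your proposed stages may fall after the protein has gone. The date you cite is an upper bound set by the stages and assays used. This driver can switch on YFP in essentially all Sertoli cells by E12.5, with NR5A1 disappearing around a day afterward. Weak AMH at E14.5 may therefore follow an excision two or more days old.

1. Stain E12.5 first and let the result direct the remaining litters.
2. If labeling is complete, take E11.5 next, using PCR to find the males. Without a stage before E12.5, you could not say when recombination starts. Use the last litter at E13.5 if protein remains at E12.5. Your existing E14.5 material can confirm loss.
3. Arrange the crosses to provide Cre-positive, reporter-positive controls with wild-type Nr5a1.
4. Find Sertoli cells using GATA4 or WT1 together with cord position once cords form. Counting by AMH or SOX9 would miss affected cells, since both fade without NR5A1. Omit the PAX8-positive rete testis, which this driver spares.
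5. In every embryo, record the proportion of Sertoli cells that express YFP and the proportion of YFP-positive cells that lack NR5A1. Leydig cells should stay NR5A1-positive and serve as your internal control.
6. Reserve some fetal gonads for sorting YFP-positive cells and confirming excision by PCR. Labeled cells that still contain NR5A1 may simply be using up existing RNA and protein.
7. Give the reviewer separate intervals for recombination, protein loss and AMH decline. If even E11.5 is fully labeled, state that recombination occurred by E11.5.

Remove "immediate" until you have those intervals. Experience with this driver is mixed across laboratories, and E11.5 has not been established as negative, so these litters must show whether the early schedule holds in your mice.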